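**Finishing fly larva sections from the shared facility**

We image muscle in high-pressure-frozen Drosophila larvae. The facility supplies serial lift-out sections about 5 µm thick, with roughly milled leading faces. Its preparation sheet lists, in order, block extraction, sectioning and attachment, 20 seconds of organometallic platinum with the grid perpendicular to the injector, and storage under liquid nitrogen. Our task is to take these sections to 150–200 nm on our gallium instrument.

Polish, coat and thin these sections as usual. That routine falls short when freshly cut tops are bare, probably because the beam carries their irregularities down the face as grooves. The coating then has gaps, which cause the thickness streaks called curtains. Here, however, the sheet shows that platinum reached the tops after sectioning. They are already protected and need no extra deposition.

1. Load the grid and confirm that every section is still firmly attached, because a loose one can move during milling.
2. Set the grid perpendicular to the ion beam and polish each leading face with a cleaning cross-section at 30 kV and 1 nA, using a depth setting near 4 µm. This removes the roughness that would make the coating uneven.
3. Look at the faces now, since any grooves will be harder to see once covered.
4. Tilt to the milling angle of about 10° and deposit organometallic platinum on the faces for roughly 60 seconds. The thinning beam enters here, so this surface needs its own protection.
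5. Mill to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA. Lower currents give finer control as the section becomes fragile.
6. Finish at 50 pA to 150–200 nm. Overtilt by 0.4–0.8° so that the rear thins evenly.
7. Examine the lamellae by cryo-TEM. Expect a continuous platinum band and little streaking. Streaks that begin at gaps indicate a fault in face preparation or coating.

These settings are starting values with only qualitative support, and experience with this preparation is mixed across labs. Take one section through to the TEM before committing the others, and adjust the coating time so that a thin front layer survives thinning.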